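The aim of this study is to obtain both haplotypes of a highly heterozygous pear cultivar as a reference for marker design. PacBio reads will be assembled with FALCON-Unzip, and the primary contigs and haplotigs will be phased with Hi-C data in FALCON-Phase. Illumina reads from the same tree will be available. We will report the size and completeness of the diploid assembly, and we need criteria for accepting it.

Phasing will not be assumed to preserve sequence, because default placement trims unaligned contig ends and can discard tens of megabases. That loss is known from just one cassava assembly, so we will measure it in pear. We will compare combined primary and haplotig length and Merqury's missing heterozygous k-mers before and after phasing, counting unplaced haplotigs separately. We will use unzip-style output, since pseudohaplotypes count shared sequence twice. If losses are small or redundant, the default stands. If unique k-mers vanish with trimmed ends, we will edit coords2hp.py to place whole haplotigs and accept the assembly once they return.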